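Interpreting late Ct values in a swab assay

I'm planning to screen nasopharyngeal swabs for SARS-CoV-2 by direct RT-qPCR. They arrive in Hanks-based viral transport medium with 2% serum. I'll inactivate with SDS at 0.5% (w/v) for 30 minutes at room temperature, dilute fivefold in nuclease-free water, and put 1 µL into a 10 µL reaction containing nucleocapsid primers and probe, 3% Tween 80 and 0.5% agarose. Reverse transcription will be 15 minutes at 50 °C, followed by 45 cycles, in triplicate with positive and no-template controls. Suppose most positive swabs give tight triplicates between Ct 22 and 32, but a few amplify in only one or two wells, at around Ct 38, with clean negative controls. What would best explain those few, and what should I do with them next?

Those swabs most likely contain very little viral RNA, near the detection limit. Call them inconclusive and retest, preferably by extracting RNA from a larger volume and adding a second target. Reproducible amplification confirms a weak positive; otherwise, request a fresh swab.

Each well receives at most 0.2 µL of specimen, and Ct 38 typically represents roughly one to a few copies, so some wells get none by chance. Clean controls make contamination less likely. Inhibition is a poor explanation because the specimen is diluted about 50-fold, leaving roughly 0.04% serum and 0.01% SDS, which the excess Tween sequesters. Your other positives also amplify consistently in the same medium.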